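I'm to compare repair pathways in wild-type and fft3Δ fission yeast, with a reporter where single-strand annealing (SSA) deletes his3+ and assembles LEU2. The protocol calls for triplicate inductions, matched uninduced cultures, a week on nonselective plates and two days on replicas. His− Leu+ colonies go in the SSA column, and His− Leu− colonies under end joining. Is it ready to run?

Spontaneous recombinants are what everyone will ask about, but the uninduced cultures let me subtract those. I'm more bothered that one category is defined by something failing to happen. When detection takes an additional ability, whatever lacks that ability gets filed as negative. In proximity labelling, a protein can sit right beside the tagging enzyme and be overlooked because it takes the biotin tag poorly.

My colonies must both repair the gene and grow on it within two days. Any that manage only the first will lower my SSA figure and inflate end joining, and I'd announce a change of pathway. In fft3Δ, double negatives can indeed carry the SSA sequence. A growth lag or silencing might explain it, but neither is established.

So the protocol needs amending. I'll rename that column "unassigned", take 10–20 or more of its colonies per strain from the nonselective plates, and sequence across the reporter. Only an end-joining junction earns that label, and the fraction with SSA junctions gets credited back to SSA. I'll also run qPCR for product at several times, normalised to each strain's 24-hour value, beside a cutting curve, since slow cutting alone could make it late.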